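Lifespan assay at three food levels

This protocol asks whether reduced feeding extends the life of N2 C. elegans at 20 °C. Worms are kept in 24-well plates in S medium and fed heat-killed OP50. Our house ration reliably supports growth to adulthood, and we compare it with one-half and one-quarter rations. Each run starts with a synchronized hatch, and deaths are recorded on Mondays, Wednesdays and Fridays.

1. Keep the heat treatment, food storage and worms per well constant, because each may alter how much food larvae need.
2. **Give all larvae the full house ration.** Plating them directly on half can cause dauer arrest. The roughly thirtyfold leeway of live bacteria is no guide, since heating probably destroys growth nutrients.
3. Wash the young adults and assign the three rations. Adults can no longer enter dauer.
4. If you need restriction from L1, first try 200, 100, 75, 50 and 25 percent rations beside live-food equivalents. The twofold figure is weakly supported, so your batch must decide.
5. Count adults in that pilot daily for a week, and check suspected dauers for survival in 1 percent SDS. This separates dauer arrest from slow growth.
6. Reject any larval ration that leaves more than a few worms immature, because those that mature are a biased sample.
7. Verify adulthood in all wells before recording deaths, and recheck each new food preparation, since batches may differ.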